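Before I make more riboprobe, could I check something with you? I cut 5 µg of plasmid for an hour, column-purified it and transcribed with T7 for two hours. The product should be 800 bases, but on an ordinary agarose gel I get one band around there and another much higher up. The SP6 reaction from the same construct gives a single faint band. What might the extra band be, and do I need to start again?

My best bet is a long run-around transcript from a little uncut plasmid, and you probably don't need to start again. The other likely explanation is folded or aggregated RNA, which often gives two bands on ordinary agarose. If you skipped DNase, it could simply be template.

To tell them apart, DNase-treat an aliquot for 15 minutes at 37 °C. Heat this and an untreated aliquot in formamide loading buffer for five minutes at 70 °C, chill on ice, and run them beside unheated probe and your cut plasmid. A band that disappears with heat was structure, and one that disappears only with DNase was template. Either way, the probe is fine.

If it survives both, cut fresh template for three hours with 20 to 30 units of enzyme and gel-purify the linear band. Avoid enzymes leaving 3′ overhangs, such as PstI, KpnI or SacI, since those ends can initiate long transcripts from the wrong strand. Even then, your existing probe is worth trying if the 800-base band dominates.

SP6 often yields less, so one faint band of the right size isn't worrying. For more, use 1 µg of template for three to four hours, assembling at room temperature so the spermidine doesn't precipitate the DNA. Match sense and antisense by concentration when you hybridize.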